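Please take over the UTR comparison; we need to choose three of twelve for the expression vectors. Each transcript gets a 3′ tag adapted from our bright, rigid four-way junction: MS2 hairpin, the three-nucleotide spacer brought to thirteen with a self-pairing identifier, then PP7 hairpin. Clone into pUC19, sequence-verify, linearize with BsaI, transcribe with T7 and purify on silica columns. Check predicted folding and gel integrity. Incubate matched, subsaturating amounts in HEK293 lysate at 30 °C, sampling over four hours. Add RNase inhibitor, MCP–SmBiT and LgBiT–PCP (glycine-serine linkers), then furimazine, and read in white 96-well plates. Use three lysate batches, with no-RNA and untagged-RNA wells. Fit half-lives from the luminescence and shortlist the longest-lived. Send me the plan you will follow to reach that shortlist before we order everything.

Let's follow one transcript from the T7 reaction to the light it produces. An internal BsaI site would truncate the template, but the sequence and gel will expose that. Column losses drop out when we match inputs. The coat proteins could protect their hairpins, but they arrive after the incubation, as does the RNase inhibitor, so neither should distort the preceding decay.

Next, the tag has to hold SmBiT and LgBiT close enough to assemble. The parent junction is presumably bright because it fixes the spacing and angle of the two hairpins. Ten extra self-pairing nucleotides could add a stem or change the stacking, turning the proteins away from each other. A secondary structure prediction could show both hairpins intact and miss this entirely. A constant brightness difference would cancel from a half-life, but a signal near background would leave little to fit. Since each transcript needs its own well anyway, the identifier buys us nothing in this readout.

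Now we let the lysate attack. If an endonuclease cuts the UTR, the transcript is finished, but the released tag still binds both proteins. A 5′ exonuclease might likewise stall at the junction and leave a luminous stub. Conversely, nibbling from the 3′ end could extinguish the tag with the UTR untouched. We are therefore timing the survival of the tag, which could make twelve different UTRs look alike or put them in the wrong order. Neither background control reveals this, and the gel only examines the starting RNA.

I would proceed with two changes. First, we restore the three-nucleotide spacer and omit the identifier. Second, we run time-course aliquots of all twelve from one lysate batch on a denaturing northern blot probed for the tag, shortlisting by luminescence only if it tracks the full-length band, and otherwise by full-length decay across the batches. I consider dimming a substantial, avoidable risk, and I am fairly confident that surviving fragments are plausible enough to justify the blot.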